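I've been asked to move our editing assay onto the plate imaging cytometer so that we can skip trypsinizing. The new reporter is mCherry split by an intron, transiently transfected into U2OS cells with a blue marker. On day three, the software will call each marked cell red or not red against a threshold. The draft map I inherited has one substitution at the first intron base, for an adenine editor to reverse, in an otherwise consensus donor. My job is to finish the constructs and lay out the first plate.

The words that stop me are "otherwise consensus." The last exon base and intron positions three to six are all intact, so this donor has taken just one hit. Those flanks can probably still recruit U1, and transfected cells hold enough plasmid for imperfect splicing to cross a threshold. A camera applies a threshold just as a flow gate does. I should expect plenty of red cells without editor, perhaps nearly as many as with the parent. Picking a rarer substitution, or moving it to the second base, is unlikely to help.

So I need a second hit. My dark control will have both donor bases changed. For the sensor, I'll try that arrangement as well as one donor change plus an altered flank, each designed so that a single adenine edit leaves only one hit. The product can remain noncanonical. I must also watch any changes made to fit the guide, because altering both flanks can silence even a correct donor.

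I'll clone several off candidates and the product I expect from each. The first plate gets no editor, just those pairs and the parent, all with the blue marker, plus marker-only wells for background. I'll keep pairs that go from background to strongly red. I can't skip this plate, since the rule comes from flow measurements of one intron in two cell lines, and I'm changing the protein and instrument.

On the second plate, my score will be percent red with editor divided by percent red for the cloned product, at the same exposure and threshold. I'll export intensities too, because the count can saturate. Wells with nickase or nuclease alone must stay dark.

Afterward I'll sequence the edited reporter, then clone and test any bystander products, in case exon edits kill mCherry. Any claim about splicing efficiency or the junction used will have to wait for RNA data.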